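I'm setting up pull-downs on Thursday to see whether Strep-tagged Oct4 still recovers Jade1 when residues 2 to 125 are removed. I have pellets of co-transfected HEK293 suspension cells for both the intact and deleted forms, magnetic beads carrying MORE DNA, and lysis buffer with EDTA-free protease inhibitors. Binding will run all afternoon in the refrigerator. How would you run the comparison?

Add fresh MG-132 to 20 µg/mL in every lysate and binding buffer, controls included. Your usual inhibitors barely touch the proteasome, so shortened Oct4 could disappear during the afternoon and seem to bind poorly. The evidence is limited, so check against DMSO by blotting whole reactions with beads at both ends of the incubation. Both Oct4 forms and Jade1 should retain nearly all their signal. Keep the MORE beads, which favor recruitment. Since the constructs can change Jade1 levels, compare bound/input Jade1 at similar Oct4 recovery, subtracting a Jade1-only control.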